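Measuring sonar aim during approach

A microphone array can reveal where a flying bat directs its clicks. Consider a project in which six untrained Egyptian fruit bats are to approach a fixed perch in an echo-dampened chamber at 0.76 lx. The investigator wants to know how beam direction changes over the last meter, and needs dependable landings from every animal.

Preparation for these recordings begins with the lights on. Although the species is nocturnal and echolocates, about 100 practice trials at 0.76 lx do not bring a novice to 80% landing success. An animal schooled in brighter conditions reaches that standard and rapidly regains it in near darkness.

Training therefore proceeds at 28 lx until the bat achieves at least 80% on two successive days. Roughly 90 further lit trials follow, since the success of an immediate switch remains an open question. The bat is then retrained to criterion at 0.76 lx. About one trial in five will still fail, and repeated approaches will be more common.

Perch position matters especially for beam measurements. A trained bat often continues to point its sonar at the remembered site after the perch has moved, and in dim light a 15 cm shift reduces landings to about half of trials. Moving the perch to suit the array can thus distort the very aim being measured. Settle the recording geometry first, then begin lit training with the perch in its final position.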